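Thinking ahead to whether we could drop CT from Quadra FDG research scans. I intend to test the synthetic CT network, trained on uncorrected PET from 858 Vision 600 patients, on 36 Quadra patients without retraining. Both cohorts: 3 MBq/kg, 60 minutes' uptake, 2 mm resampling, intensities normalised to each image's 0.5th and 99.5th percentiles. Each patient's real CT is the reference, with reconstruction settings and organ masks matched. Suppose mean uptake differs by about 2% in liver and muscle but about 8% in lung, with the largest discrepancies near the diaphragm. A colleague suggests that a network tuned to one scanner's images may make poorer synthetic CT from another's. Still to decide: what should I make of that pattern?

I'd first ask how different these scanners look to the network. The Vision 600 and Quadra share essentially the same crystals, detector design and timing performance. The Quadra's greater sensitivity mainly reduces noise, and its longer field changes scatter somewhat. Dose, uptake time and voxel size are matched, and normalisation removes overall scale. To explain the result, the remaining differences would have to cause substantial errors at the lung bases while leaving liver and muscle within 2%. That is possible, but seems unlikely to dominate.

Then I'd consider the reference. CT captures one moment of breathing, whereas PET averages many cycles. The diaphragm can shift by roughly a centimetre or two, exchanging lung for tissue about three times as dense, which can easily produce local uptake errors above 8%. Synthetic CT derived from PET follows the PET anatomy, so some disagreement may be the real CT's error. Lung density also varies between patients and is hard to infer from its weak uptake, on either scanner.

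I'd read this as good transfer to the Quadra, with a lung discrepancy most likely due to respiratory mismatch and lung density estimation. I'd overlay both attenuation maps on the uncorrected PET and recalculate lung error away from the diaphragm, expecting it to shrink. The pattern gives me no reason to retrain. It supports dropping CT for liver and muscle uptake studies, while I'd keep CT for precise lung or near-diaphragm measurements until that discrepancy is resolved.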